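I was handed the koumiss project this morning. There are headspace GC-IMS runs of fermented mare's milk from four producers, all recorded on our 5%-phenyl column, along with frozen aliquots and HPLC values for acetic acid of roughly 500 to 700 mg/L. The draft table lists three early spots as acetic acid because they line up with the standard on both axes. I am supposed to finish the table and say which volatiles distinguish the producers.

What would convince me of those labels? HPLC won't, since a dairy sample can hold 700 mg/L and give no acid signal in IMS. Position won't either. Koumiss contains yeast, so I expect ethyl acetate alongside diacetyl, and together they can occupy all three acid positions. That happens on some setups and not others, and the evidence is thin, so I need to find out about ours.

I'll start with separate vials of the acid, the ester, diacetyl and ethanol, leaving monomer, dimer and trimer labels until afterward. I should look for ethanol tails near 1.05 and 1.14 times the reactant ion drift time, possibly lasting 100 seconds or longer.

The deciding run is a comparable fermented milk with hardly any yeast activity and an assayed acid level at least equal to my highest sample. Failing that, I'll spike koumiss and match the pH, since pH changes how much acid reaches the headspace. A sensitive instrument might really see it. But if the spots don't appear or grow, acid is a poor explanation. I'd then provisionally rename only those matching my ester or diacetyl vials, note the overlap, and compare the producers' acid by HPLC.

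I'll ask for GC-MS too, and check the scan range. Starting above m/z 47 avoids ethanol but sacrifices 43 and 45 for the acid and 43 for the ester. Diacetyl should be the easier confirmation.

Only if the standards overlap, and our drift tube is rated for it, will I take 50 ppm acid plus 0.1 ppm diacetyl from 60 to 140 °C. Diacetyl drifts relatively earlier with heat and could clear one acid peak only to hit another, so I need the full sweep, with an eye out for a mixed dimer. I want the coolest clean separation, possibly around 120 °C, because extra heat brings noise with no promise of sensitivity. A polar column is my fallback for coelution.

Before finishing the table, I'll rerun the standards at that setting and confirm separation in our most alcoholic koumiss, giving ethyl acetate its own check.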